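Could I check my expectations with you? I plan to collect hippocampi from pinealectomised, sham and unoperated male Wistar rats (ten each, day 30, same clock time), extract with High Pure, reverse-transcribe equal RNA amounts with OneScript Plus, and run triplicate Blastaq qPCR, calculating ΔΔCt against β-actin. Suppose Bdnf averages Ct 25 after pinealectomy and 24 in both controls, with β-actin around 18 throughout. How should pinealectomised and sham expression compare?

The Bdnf signal starts as mRNA in the dissected hippocampus, and some is lost to degradation, incomplete lysis and retention on the column. Those losses should affect Bdnf and β-actin broadly alike, and using equal RNA amounts removes differences in overall yield. Reverse transcription copies only part of each transcript, but any consistent difference in conversion between the two genes cancels when groups are compared. Genomic DNA could travel with the RNA and add signal, although the High Pure DNase step should leave little, and a similar background in all groups would shrink the difference rather than create it.

At normalisation, the main risk is that surgery or gland removal changes β-actin itself. To produce an apparent halving from unchanged Bdnf, β-actin would have to double, which at equal RNA input would move its Ct from 18 to about 17. Instead it stays around 18 in all three groups, and the whole shift appears in the raw Bdnf values. A hidden doubling would require an almost exactly compensating twofold loss of cDNA yield confined to the pinealectomised samples, which is implausible with common processing.

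The last step converts cycles into amounts and assumes doubling in each cycle. Over a single cycle, imperfect efficiency matters little: at 90% efficiency, the ratio would be 1/1.9, or about 0.53, rather than 0.50.

The ΔCt is therefore 25 − 18 = 7 after pinealectomy and 24 − 18 = 6 after sham surgery, giving a ΔΔCt of +1 and a relative expression of 0.5. Pinealectomised rats should show about half the hippocampal Bdnf mRNA of sham rats at that time of day. The agreement between sham and unoperated animals supports attributing the reduction to removal of the gland rather than to the operation.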